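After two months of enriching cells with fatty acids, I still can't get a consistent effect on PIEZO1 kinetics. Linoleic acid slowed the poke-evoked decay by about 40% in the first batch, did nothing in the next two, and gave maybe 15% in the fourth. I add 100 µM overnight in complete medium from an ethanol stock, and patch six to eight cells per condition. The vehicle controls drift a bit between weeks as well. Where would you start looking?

I'd start with sampling noise. PIEZO1 decay can vary twofold between cells, so with six to eight cells and drifting controls, a true 15 to 20% slowing could produce all four results. Plot every cell's log tau by batch against same-day vehicle. If the batch confidence intervals all cover a common effect, you may simply be underpowered.

After that, I'd check these:

- Delivery may vary, because serum albumin binds fatty acid and ethanol stocks disperse unevenly. Precomplex it with fatty-acid-free BSA at about 3:1 for 30 to 60 minutes at 37 °C, use one serum lot, and match BSA and ethanol in controls.
- The stock may have oxidised, especially if your first batch used it fresh. Open a new ampoule and store single-use aliquots under argon or nitrogen at −80 °C.
- Recording conditions may explain the drift. Fix temperature, passage range and time after break-in, and compare taus at similar depths past threshold.

Next, run vehicle, your current preparation and fresh BSA-complexed linoleic acid side by side, blinded and interleaved, aiming for 15 to 20 cells each across at least three cultures. If only the fresh preparation works, the problem was stock or delivery.

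Freeze a pellet from each condition too. If the effect stays weak, fatty acid analysis will tell you whether loading failed. If loading worked, poking may be understating the slowing, probably because the cell relaxes under the probe and channels close as the force fades. This doesn't hold in every setup, so check by comparing treated and vehicle cells under cell-attached pressure clamp before calling the effect small.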